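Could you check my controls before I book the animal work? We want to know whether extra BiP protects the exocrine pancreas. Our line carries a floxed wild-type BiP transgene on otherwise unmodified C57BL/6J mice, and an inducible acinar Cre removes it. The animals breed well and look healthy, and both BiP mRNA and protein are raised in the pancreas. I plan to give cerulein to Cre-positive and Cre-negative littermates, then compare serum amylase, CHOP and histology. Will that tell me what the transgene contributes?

Yes, that comparison answers your question.

Cre-negative transgene carriers become doubtful controls when the transgene is covering for a homozygous mutation, especially if the mutant protein is still made and competes with it. Such animals can look healthy and have abundant mRNA, yet have too little working protein to survive acute stress. They need comparing with littermates that retain an endogenous wild-type allele. Your mice have two normal endogenous BiP alleles, so the transgene has nothing to rescue, and Cre removes only the extra supply.

Go ahead as follows.

1. Match littermates for age and sex, and give both groups the same induction treatment and recovery period.
2. Confirm recombination and the fall in pancreatic BiP protein in Cre-positive mice.
3. Randomize each genotype to cerulein or saline, with your usual monitoring and humane endpoints.
4. Collect at your established times, and score the sections blind.
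5. Test the interaction between genotype and treatment for each outcome.

With the usual check that Cre alone does not affect the pancreas, greater injury after deletion supports protection by the extra BiP.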